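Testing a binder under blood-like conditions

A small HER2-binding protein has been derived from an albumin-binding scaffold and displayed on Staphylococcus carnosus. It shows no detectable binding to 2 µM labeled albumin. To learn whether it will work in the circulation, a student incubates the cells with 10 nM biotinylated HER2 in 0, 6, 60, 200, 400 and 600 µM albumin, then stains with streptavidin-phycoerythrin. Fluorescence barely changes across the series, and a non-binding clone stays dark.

These data do not yet exclude competition. Albumin at hundreds of micromolar can increase the signal from cells that capture target, offsetting a real loss of binding. The dark clone captures none and cannot reveal this. Nor does the test at 2 µM exclude weak albumin binding that matters at 600 µM.

Repeat the entire series alongside cells displaying a HER2 binder from another scaffold. Neither this reference nor the display tag should bind albumin. Keep the parental scaffold and an irrelevant binder as checks on nonspecific staining.

For each sample, subtract background and divide by display level to obtain S. Then calculate R = S(with albumin)/S(without albumin) and Q = R(candidate)/R(reference). A Q near one means that the candidate tolerates albumin as well as the reference does. If the reference climbs while the candidate stays level, Q falls, suggesting partial competition.

The rise has been little studied, and Q is an unvalidated approximation that assumes both proteins are enhanced proportionally. Match their target occupancy where possible and check the result with a second reference.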